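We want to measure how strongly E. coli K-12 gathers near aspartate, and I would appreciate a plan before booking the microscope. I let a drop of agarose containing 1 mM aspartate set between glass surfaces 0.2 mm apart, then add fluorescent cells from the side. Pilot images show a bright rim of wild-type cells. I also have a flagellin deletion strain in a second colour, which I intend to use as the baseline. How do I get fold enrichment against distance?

Use swimming cells that are not responding as your baseline. Expect the flagellin mutant to be nearly absent beside the plug and to reach a plateau farther out. Dividing by it would inflate enrichment without limit as its count approaches zero.

The probable reason is that loading leaves a stagnant, cell-free layer around the gel, however well you mix the suspension. Crossing a width w takes about t = w²/(2D). D is roughly 0.2 µm²/s for non-swimmers and effectively a few hundred for swimmers, so an illustrative 50 µm takes nearly two hours for the former and seconds for the latter.

1. Alongside your test, prepare wild type with buffer-only plugs and a swimming mutant lacking the Tar receptor with aspartate plugs. Neither should accumulate appreciably. The mutant also controls for aspartate metabolism.
2. Image every condition at the same time, say 20 minutes after loading. Record opposite sides of about four independent plugs each.
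3. Mark zero at the gel boundary in transmitted light, since the cells may begin farther out.
4. Measure density in bands no wider than 10 µm, parallel to the edge. Divide each profile by its distant plateau.
5. Divide the normalized test profile by each normalized swimming control, band by band. This is your fold enrichment. Treat plugs as the replicates.
6. Plot the flagellin mutant separately, taking the distance at half its plateau as the gap width. Exclude nearly empty bands from any fluorescence ratio, because they report background.
7. Load non-swimmers and inert cell-sized beads around a buffer plug. A loading gap should appear at once and exclude both, while swimmers enter it. If swimmers also stay out, suspect a gel skirt or a misplaced boundary. If it widens, suspect flow.

Do make that last check, because the evidence comes from one chamber design, the mechanism is untested, and no general width is established.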